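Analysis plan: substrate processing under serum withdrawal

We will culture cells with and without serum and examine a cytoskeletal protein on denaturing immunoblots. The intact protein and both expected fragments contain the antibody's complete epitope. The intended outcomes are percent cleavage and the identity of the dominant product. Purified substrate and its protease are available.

Uncorrected band shares could misstate cleavage and put the two products in the wrong order. With purified junctophilin-2, forms sharing an epitope can give very different signals per molecule. If that reflects an antibody's preference for certain forms, ours might have preferences too. Normalizing to a loading control would leave such an error untouched.

Before analyzing cells, we will therefore split a partial digest of purified substrate between Coomassie staining and immunoblotting, at three dilutions each. Stain intensity divided by sequence-derived mass will estimate each form's relative molar amount. We will compare fragment-to-intact ratios from the two readouts.

Agreement will permit raw band fractions. Given disagreement, we will provisionally divide each experimental band by its response factor, defined as that form's blot signal per relative mole, subject to the factors recovering the composition of an independent digest. A barely visible fragment will prompt a change of antibody. No fragment will be scored absent unless it is detectable when digest is spiked into denatured lysate.

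Should validation fail, we will drop both outcomes and report only each band's own change with serum withdrawal.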